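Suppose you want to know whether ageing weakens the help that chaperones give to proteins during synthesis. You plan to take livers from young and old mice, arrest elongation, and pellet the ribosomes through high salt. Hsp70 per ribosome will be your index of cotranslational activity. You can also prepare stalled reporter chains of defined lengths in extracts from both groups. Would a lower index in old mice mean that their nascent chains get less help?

It could mean that only if the Hsp70 is on the chains, so find out where it sits before comparing ages. It is tempting to regard whatever survives the wash as the remainder of a larger chain-bound pool. Yet human ribosomes stalled on luciferase come through high salt with most of their 40S gone and about one Hsp70 for every five 60S, however long the chain. That Hsp70 crosslinks to eL24, far from the tunnel exit, with no detectable links to luciferase. Removal of the 40S might free part of eL24 for Hsp70 to grip, or the chaperone might occupy that spot before the wash.

For your liver preparations, begin with the control that matters most. At each age, blot short-chain complexes, long-chain complexes and identically washed chain-free 60S for Hsp70 and one protein from each subunit, alongside intact 80S. Similar Hsp70 per 60S with and without a chain points to background.

One reasonable way to follow up starts with mass spectrometry. Divide each protein's iBAQ value, an estimate of molar abundance, by the mean for large-subunit proteins. The reporter should come out near one. Inspect the small-subunit proteins separately to learn which particle you have.

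Next, compare occupancy across several identically purified lengths, covering unfolded and folded states. If the 40S has gone, use eIF6, which binds free 60S, as a chain-independent comparison.

Finally, treat 0.4 μM complexes with 1 mM DSBU for one hour at 25 °C in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Search the spectra against all ribosomal proteins, accompanying factors and the reporter, and place both ends of every crosslink. Missing Hsp70 links carry weight only if the chain links elsewhere, say to uL29.

If occupancy follows length and Hsp70 links to the chain, go on to compare chain binding between ages. If it stays level and contacts are all ribosomal, report likely background and drop the index.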